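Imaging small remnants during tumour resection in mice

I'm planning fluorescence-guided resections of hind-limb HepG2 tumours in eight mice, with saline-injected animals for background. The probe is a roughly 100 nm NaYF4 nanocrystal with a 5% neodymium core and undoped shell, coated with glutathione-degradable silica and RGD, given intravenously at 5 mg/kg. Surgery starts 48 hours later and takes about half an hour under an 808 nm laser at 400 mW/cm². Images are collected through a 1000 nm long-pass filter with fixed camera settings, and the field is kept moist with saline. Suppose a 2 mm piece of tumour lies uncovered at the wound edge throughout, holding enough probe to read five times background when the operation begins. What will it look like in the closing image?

The light from this probe comes from Nd³⁺ ions held in an inorganic fluoride lattice. They absorb at 808 nm and emit mainly near 1060 nm, with a weaker band around 1340 nm, and both pass your filter. These transitions involve shielded 4f electrons, and the undoped shell further protects the ions from quenching by water.

Half an hour of illumination delivers 720 J/cm², which would be a reason to think about bleaching with an organic dye such as indocyanine green. Dyes fade because excitation leads to chemical destruction of their conjugated structure. Neodymium ions have no such structure to break, and these crystals remain stable at intensities far above 400 mW/cm². Water absorbs weakly at 808 nm, so warming of the moist field should be modest and have little effect on emission.

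The amount of probe in the remnant should also hold steady. Particles of about 100 nm that have lodged in tumour over 48 hours will not clear appreciably in another 30 minutes. Degradation of the silica takes hours to days and leaves the emitting crystal intact. The fragment stays uncovered and the camera settings are fixed, so the imaging conditions are comparable too.

In the closing image, the remnant will still be a distinct bright spot about 2 mm across at the wound edge, at roughly five times background, much as it was when you began.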